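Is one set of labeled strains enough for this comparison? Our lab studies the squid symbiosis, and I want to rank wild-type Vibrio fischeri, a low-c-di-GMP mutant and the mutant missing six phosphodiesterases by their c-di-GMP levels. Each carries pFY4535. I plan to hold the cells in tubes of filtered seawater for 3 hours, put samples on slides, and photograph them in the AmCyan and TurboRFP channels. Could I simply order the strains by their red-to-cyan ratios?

Yes, your sensor strains are all you need.

This plasmid causes trouble when the six-phosphodiesterase mutant is in the mucus of a hatchling squid. There it shows small, diffuse groups in place of the aggregates it makes with a plain GFP label. People doing that experiment need separate animals for morphology and have to withhold the mutant's host reading. Your cells go from a tube of seawater onto a slide, and pFY4535 is suitable for ranking strains in seawater, including that mutant.

1. Grow several independent cultures of each strain under the same conditions, with selection for the plasmid.
2. Wash the cells and resuspend them in filtered seawater at the same density. Stagger the tubes so that each gets 3 hours before imaging.
3. Choose exposures at which the brightest strain does not saturate either channel, and keep those settings for every slide.
4. Select several fields per sample while viewing AmCyan, so that red brightness does not influence which cells you photograph. Capture both channels.
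5. Outline the cells in AmCyan, which is the constitutive signal, and apply the same outlines to TurboRFP, which responds to c-di-GMP.
6. Measure the background of each channel in a cell-free part of the field.
7. For each outline, calculate (TurboRFP − red background) / (AmCyan − cyan background).
8. Summarize the ratios within each culture, for example by their median. Treat the independent cultures as your replicates, and plot their values by strain so that the spread is visible.

Then rank all three strains on those values, reading a higher ratio as more c-di-GMP relative to the others.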